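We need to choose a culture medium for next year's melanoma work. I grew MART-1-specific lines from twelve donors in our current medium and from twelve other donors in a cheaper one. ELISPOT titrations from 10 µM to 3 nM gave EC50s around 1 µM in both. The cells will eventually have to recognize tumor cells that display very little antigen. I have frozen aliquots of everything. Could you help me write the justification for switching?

Hold the justification until you have tested lower doses. Recognition of sparse antigen may depend on a few sensitive clones, whereas your EC50s describe the bulk of each line. A medium could lose those clones and hardly alter the midpoint. They would show as a small, persistent response at high dilution, which a 3 nM floor and a sigmoid fit can conceal.

First, choose aliquots at matched expansion and verify that MART-1-specific frequencies are similar. Plate duplicates of about 30,000 cells, adding more if a few percent of the maximum would be undetectable. Give each line several wells without peptide.

Next, run half-log steps from 10 µM to 10 nM, followed by tenfold steps to 10 pM. Continue downward if a pilot still responds there.

Before counting, commit to scoring each line by the lowest dose whose unsubtracted count is at least double background. Also ask for roughly five extra spots and positive wells at the doses above. Compare the media by Mann–Whitney test, giving tied ranks to lines that never turn negative. Plot the raw counts, and keep EC50 as a secondary result.

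Then rule out response size. A medium that doubles the spot count can halve the endpoint without improving avidity. Any advantage should remain visible when curves are expressed as percentages of their own maxima, and backgrounds should be alike.

Finally, retest a subset, since this readout has had little validation. If you have the tetramer, dilute it too and record the last concentration staining twice as many cells as a control tetramer.

If only the current medium preserves a reproducible tail, that argues for keeping it. If the low-dose responses also agree, you have a better case for switching, which you can confirm on tumor cells.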